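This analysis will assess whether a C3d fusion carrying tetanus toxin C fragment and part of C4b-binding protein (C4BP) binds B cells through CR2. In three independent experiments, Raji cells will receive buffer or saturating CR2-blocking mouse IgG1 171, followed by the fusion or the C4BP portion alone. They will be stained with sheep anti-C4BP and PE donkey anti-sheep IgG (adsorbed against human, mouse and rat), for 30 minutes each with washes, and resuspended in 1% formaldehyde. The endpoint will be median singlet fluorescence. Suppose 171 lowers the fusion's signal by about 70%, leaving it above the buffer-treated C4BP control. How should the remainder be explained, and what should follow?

The remainder will be read as fusion that is still bound, through incomplete CR2 blockade or a minor CR2-independent route, with most binding attributed to CR2. A multivalent C3d fusion can compete with even saturating antibody, and the tetanus fragment can bind gangliosides. Secondary antibody recognition of 171 is an unlikely source because the reagent is mouse-adsorbed, and the 171-treated C4BP sample will show this directly by matching its buffer-treated counterpart.

We will report about 70% inhibition across the three experiments, supporting CR2 as the main receptor. If the remainder needs assigning, we will test CR2-knockout Raji cells. Persistent binding would indicate another route, while its loss would indicate incomplete blockade.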